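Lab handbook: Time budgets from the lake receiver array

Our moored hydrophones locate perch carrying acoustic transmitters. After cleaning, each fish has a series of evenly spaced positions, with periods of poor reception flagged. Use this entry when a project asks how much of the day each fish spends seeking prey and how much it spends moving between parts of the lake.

A quick search-versus-transit classification can portray a fish that hunts over wide areas as one that seldom hunts. A pooled hidden Markov model with one search state may assign loose searching to transit, by a different amount for each fish.

1. Fix flagged periods as a known state, so reception gaps do not shape the movement estimates.
2. Fit two and three movement states to all fish together, so labels are shared. Use gamma steps, wrapped Cauchy turns with mean zero and about 25 random initialisations to avoid poor optima.
3. Name the three states focused search, broad search and transit, from slowest and most tortuous to fastest and straightest.
4. Map both fits, because convergence cannot reveal a missing state and BIC often favours extras. Accept three only if the middle state is coherent and transit becomes confined to directed runs.
5. Tabulate each fish's search under both models, because differences that vanish may reflect search scale.
6. Describe search as putative foraging, because resting or slow cruising can resemble it.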